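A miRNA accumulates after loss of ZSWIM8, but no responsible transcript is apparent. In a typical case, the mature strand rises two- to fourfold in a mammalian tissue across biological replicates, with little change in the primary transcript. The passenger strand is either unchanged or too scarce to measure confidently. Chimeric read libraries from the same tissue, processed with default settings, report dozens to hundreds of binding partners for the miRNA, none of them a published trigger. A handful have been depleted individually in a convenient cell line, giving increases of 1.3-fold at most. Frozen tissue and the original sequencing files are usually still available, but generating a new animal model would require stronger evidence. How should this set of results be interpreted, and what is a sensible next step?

This most likely reflects target-directed degradation through an unidentified trigger, or several. The weak knockdowns exclude little, because the cell line may not degrade this miRNA.

1. Reanalyze the existing reads, allowing tailed or trimmed miRNAs and including mRNA UTRs and noncoding targets. Keep low-count sites, since chimeras show binding but their abundance can be a poor guide to degradation. Extend target fragments with genomic sequence, require a perfect seed match and extensive 3′ pairing, both conserved, then rank by the predicted binding energy of the miRNA's 3′ region alone. This may not work everywhere, so check that known triggers rank highly.
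2. Confirm candidate expression in the frozen tissue. Where the passenger is unmeasurable, check the precursor or cotranscribed miRNAs for increased production.
3. Find cells in which ZSWIM8 loss raises the miRNA, then disrupt the best three or so sites singly and together.

A site mutation that raises the miRNA, with no further effect in ZSWIM8-null cells, would justify an animal. If no candidate emerges, relax the filters, then make chimeric libraries from knockout tissue, where trigger complexes should persist.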